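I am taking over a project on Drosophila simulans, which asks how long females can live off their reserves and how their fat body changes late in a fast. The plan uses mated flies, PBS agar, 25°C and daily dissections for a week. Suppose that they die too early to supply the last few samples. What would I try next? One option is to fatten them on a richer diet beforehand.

Fattening would change the very reserves I want to measure, and it assumes that lack of energy is what kills. Our treatment swaps an entire diet for a simple solution. With so many things altered at once, an early death doesn't identify which one the animal couldn't tolerate.

In D. melanogaster, PBS agar can give survival times shorter than reserves would allow. Keeping the holidic diet's minerals and buffer lets fasts run for up to about ten days at 29°C, exposing a late decline in oenocyte droplets and new small droplets in the adjacent fat body. Whether minerals, pH or salt load explains the longer survival is an open question. If simulans behaves similarly, I would understate its endurance and miss its late changes. That is only a suspicion, and I can't borrow the timings for another species at another temperature.

My next move would be to split one cohort among PBS agar, water agar, and 2% agar with the holidic salts, trace metals and buffer. A fourth group would get that mineral medium without acetic acid, at matched pH, to exclude its calories. I'd keep 15 per vial, renew vials every second day, record deaths twice daily, and assay triglyceride and glycogen near death. If the fourth group outlives the PBS group, the PBS time doesn't reflect reserves alone, and I'll move the dissections to mineral medium and schedule them from its curve.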